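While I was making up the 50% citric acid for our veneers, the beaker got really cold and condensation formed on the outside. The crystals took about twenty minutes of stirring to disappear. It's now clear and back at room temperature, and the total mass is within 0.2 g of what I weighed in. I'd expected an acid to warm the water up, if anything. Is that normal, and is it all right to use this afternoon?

Yes, that's normal, and it's fine to use this afternoon. Citric acid absorbs heat as it dissolves, because breaking up the crystals takes more energy than is released by mixing with water. The warming you expected is typical of diluting strong acids such as sulfuric. At 50%, the cooling is easily enough to cause condensation, and it also slows dissolving, so twenty minutes is unremarkable. A 0.2 g difference is negligible for a batch of a few hundred grams.

A few things are worth knowing as you use it:

- Check whether the jar says anhydrous or monohydrate. Equal masses of crystals and water give 50% with the anhydrous form but about 45.7% with the monohydrate. Either works, provided you calculate the loading accordingly. For a true 50% from monohydrate, use 547 g plus 453 g of water.
- Keep it covered so that evaporation doesn't change the concentration. It should stay dissolved at room temperature.
- Wear gloves and eye protection, and rinse metal tools afterwards, since iron contamination can stain the veneer.

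Next time, starting with water at 40 to 50 °C will get the crystals dissolved much faster.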